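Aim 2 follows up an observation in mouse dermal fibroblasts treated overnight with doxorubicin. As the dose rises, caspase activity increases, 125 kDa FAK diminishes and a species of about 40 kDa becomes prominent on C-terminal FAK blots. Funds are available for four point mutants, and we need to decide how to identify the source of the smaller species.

Test whether the small species forms without full-length FAK before commissioning any mutants. Apply the same doses to parental cells and to a knockout whose upstream lesion leaves the gene's internal transcription unit intact. That unit encodes FRNK, a 40 kDa C-terminal protein that genotoxic stress can induce while FAK is lost separately. Opposing band changes therefore cannot establish cleavage, even with caspases active. If the knockout produces the species, redirect this aim toward new synthesis. Fund site mapping only if the species depends on the parent protein.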